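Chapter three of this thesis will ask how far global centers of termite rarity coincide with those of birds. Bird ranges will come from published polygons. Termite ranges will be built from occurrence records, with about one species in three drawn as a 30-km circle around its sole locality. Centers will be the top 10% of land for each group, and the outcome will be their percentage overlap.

Weighting by inverse range area (1/A) can let single-locality termites dominate, scattering small centers that would affect the overlap. We will first map 1/(A + c), starting at c = 60,000 km² and comparing 0, 15,000 and 120,000 against record density and recognized endemic areas. If specks are rare, or their species are absent from well-searched surroundings, c will stay at or near zero. If specks follow isolated collecting sites, we will choose a value that fades them but preserves recognized small centers. Overlap with birds will be calculated once that choice is fixed.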